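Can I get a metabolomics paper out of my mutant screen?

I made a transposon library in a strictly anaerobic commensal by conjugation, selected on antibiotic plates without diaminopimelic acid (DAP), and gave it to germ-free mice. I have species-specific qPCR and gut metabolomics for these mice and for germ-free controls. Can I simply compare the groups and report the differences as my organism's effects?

Not yet, because your E. coli donor may have come along. It usually resists the antibiotic and can survive DAP withdrawal, and primers for your organism won't see it. How often this happens is unclear, so check your own material.

Look for aerobic colonies from your inoculum on both DAP-supplemented and unsupplemented agar. Then, regardless, test mouse stool by metagenomics or E. coli qPCR, with germ-free, blank and donor-spiked controls. Back up positives with donor markers and culture. If the donor is there, your differences could reflect either species or their interaction.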